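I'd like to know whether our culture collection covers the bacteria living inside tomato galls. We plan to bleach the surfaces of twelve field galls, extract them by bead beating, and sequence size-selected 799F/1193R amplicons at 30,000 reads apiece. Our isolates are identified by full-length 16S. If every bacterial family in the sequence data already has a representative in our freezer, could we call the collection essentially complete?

Your argument rests on finding nothing new, in material where the organisms you seek supply very little of the DNA. When a fixed number of observations is shared with an abundant background, the rarer targets drop out first, and the list looks finished too soon.

Tomato chloroplasts and mitochondria carry rRNA genes that can take up those observations. Should only a few hundred of your reads be bacterial, you would see mostly common families, and the collection would seem more complete than it is.

Experience with your protocol differs between labs. Chloroplast-discriminating V5–V7 primers plus size selection can give almost purely bacterial reads from poplar or olive, but more than 90% host from tomato galls. So sequence a few galls first and count what is bacterial, chloroplast and mitochondrial.

If the host dominates, put blocking oligos into the first PCR, matched to your cultivar's rRNA genes for whichever organelles appear and capped with a 3′ C3 spacer. Targeting both can improve the bacterial share roughly twentyfold. Compare about three extracts with and without them, alongside a blank, and look for any families that blocking removes. Then divide the bacterial depth at which rarefaction flattens by your lowest bacterial fraction. For 10,000 reads and 15%, order about 67,000 filtered reads per gall before judging the collection.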